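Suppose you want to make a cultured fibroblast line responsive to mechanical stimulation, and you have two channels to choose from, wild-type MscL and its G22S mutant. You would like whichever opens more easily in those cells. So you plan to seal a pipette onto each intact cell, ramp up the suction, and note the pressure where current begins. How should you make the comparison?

Look at the shape of the current before you write down a number. In rat cortical neurons, these channels sometimes sputter in small bursts, which we call partial responses. At other times they give a large, quiet current that snaps shut on release, a full response. Measure the sputtering and the two channels look almost identical. Measure full responses and G22S wins by something like 50 mmHg. Average everything and you may miss the winner. The first ramp is no safer, because there are hints, only anecdotal so far, that sputtering often comes early.

Whether fibroblasts do this is an open question, so ask them. Run about ten identical ramps on a few patches of each kind, and follow shape and threshold from cycle to cycle. Hide the labels while you classify, count cells as your replicates, and report the patches that never open fully.

If you see steady full responses straight away, use a few ramps. If you see a mixture, sort it and choose your channel by its full threshold.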